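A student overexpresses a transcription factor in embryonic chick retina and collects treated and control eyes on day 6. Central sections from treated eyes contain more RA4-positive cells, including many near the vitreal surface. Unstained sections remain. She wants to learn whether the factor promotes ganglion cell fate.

Count Islet1-positive cells lacking both Prox1 and choline acetyltransferase (ChAT) in stage-matched central sections.

**Why is RA4 insufficient?** Like neurofilament-M, it temporarily marks precursors of all neuronal types, so extra neurogenesis can resemble a fate switch.

**Would scoring only vitreal or migrating cells help?** It would not, because young amacrine and horizontal cells head toward that surface as well.

**Why are two exclusions needed?** Prox1 identifies the horizontal cells that express Islet1. Cholinergic amacrine cells emerging on day 6 express Islet1 without Prox1, so they require ChAT staining or a Brn3a cross-check.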